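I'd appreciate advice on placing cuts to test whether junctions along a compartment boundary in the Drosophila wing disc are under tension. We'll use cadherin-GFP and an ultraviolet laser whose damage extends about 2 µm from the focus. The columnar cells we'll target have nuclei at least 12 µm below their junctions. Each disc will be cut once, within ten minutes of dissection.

Explants can deteriorate, but ten minutes leaves little time for that. Aiming with a single marker does raise the question of whether something unseen shares the damaged volume and contributes to the response. In the flat amnioserosa, nuclei lie just under junctions, and hitting them correlates with outward movement that resembles tension. Why is unknown, but a hit requires a nucleus within reach. Yours are at least 10 µm beyond the damage, so that ambiguity doesn't arise.

Go ahead using cadherin-GFP alone. Focus on the junctional plane and cut midway between two vertices. Record a few frames beforehand, then image rapidly enough to capture the initial separation of those vertices. Cut junctions away from the boundary in other discs with identical settings, for comparison. You can read prompt outward recoil as tension in the ordinary way.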